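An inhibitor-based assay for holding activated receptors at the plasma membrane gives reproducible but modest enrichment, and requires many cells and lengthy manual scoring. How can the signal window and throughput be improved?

I would switch to measuring surface receptor by flow cytometry in 96-well plates, which replaces manual scoring and needs only about 50,000 to 100,000 cells per well. After stimulation, chill the cells and stain them unpermeabilised on ice, using a viability dye and an antibody to an extracellular epitope that ligand doesn't mask.

Modest enrichment most often reflects timing or an incomplete block. Run a time course at 0, 5, 15 and 30 minutes with saturating ligand, and choose the point where vehicle and inhibitor differ most. Withdrawing growth factor for a few hours beforehand raises the starting surface signal, and a sample kept on ice defines complete retention.

Include fluorescent transferrin to check the block. If uptake persists, titrate the inhibitor in serum-free medium, since serum binds compounds such as dynasore. If transferrin is blocked but the receptor still disappears, suspect another uptake route or shedding. Blocking clathrin alone can divert constitutively active Kit into raft-dependent uptake and degradation, which 50 µM Pitstop 2 plus 1 µg/mL filipin may prevent for about three hours. This may not hold in your system, so compare vehicle, each drug and both, checking surface staining and blotting for preserved mature receptor. Inducible dynamin K44A or AP-2 depletion offers an independent way to block uptake, but needs the same check for receptor loss.

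If you need spatial information, use automated imaging with a membrane marker and calculate the membrane to interior ratio in CellProfiler. Either way, confirm with a phospho-specific antibody that the retained receptor is active.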